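A peptide coating can look useless for regrowing tooth enamel when the test solution is at fault. Concentrated mineral solutions leave disordered deposits on coated and bare teeth alike, probably through spontaneous precipitation, whereas slower growth reveals the coating's ability. Forcing a step can thus increase bulk material while reducing the kind you want.

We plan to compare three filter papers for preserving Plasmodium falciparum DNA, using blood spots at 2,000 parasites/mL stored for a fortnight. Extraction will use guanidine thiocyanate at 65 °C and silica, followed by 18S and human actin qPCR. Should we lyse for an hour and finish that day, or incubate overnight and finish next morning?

The papers are our coatings, long lysis is the forcing condition, and human DNA is the bulk material. The resemblance is one of pattern only. In this extraction, overnight lysis can remove the low-density parasite signal while improving actin, for reasons still unknown. All three papers could then appear unable to preserve parasite DNA, so take the same-day route.

1. Shake at least three spots of each paper at 65 °C for one hour.
2. Bind, wash and elute without a pause. If time is short, keep the whole set dry until morning.
3. Include a blank and a known low-density positive, and run duplicate reactions.
4. Rank the papers by parasite Ct, since good actin recovery can conceal parasite loss.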